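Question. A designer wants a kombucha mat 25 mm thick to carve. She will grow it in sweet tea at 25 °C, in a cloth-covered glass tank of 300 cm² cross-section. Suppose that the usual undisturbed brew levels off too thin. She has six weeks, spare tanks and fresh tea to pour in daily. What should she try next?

Model answer. Topping up should prolong growth, but it puts liquid onto something that merely floats. When an unsecured layer is submerged, growth that needs air restarts at the new surface, leaving the old layer behind. Pure Komagataeibacter xylinus cultures do this on just 1 mm of feed daily. Her mat may too, giving loose leaves that can't be carved.

She should anchor the first mat before feeding. Fix stainless mesh rigidly at the starting liquid surface, let the mat form in it, then add 30 mL daily, a depth of 1 mm. Start with 1 mm openings, since the cellulose must grow into them. In pure culture, 0.2 mm gives no hold, while 2 mm wastes more at peeling. Kombucha may differ, so she should also try a size on either side and a mesh-free tank, then cut each mat vertically to see whether its layers slide.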